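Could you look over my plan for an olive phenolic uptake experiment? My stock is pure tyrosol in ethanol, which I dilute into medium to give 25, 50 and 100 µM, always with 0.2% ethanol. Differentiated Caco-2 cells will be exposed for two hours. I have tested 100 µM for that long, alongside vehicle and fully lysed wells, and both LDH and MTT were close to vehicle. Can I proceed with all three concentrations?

A hasty verdict that the lower doses need their own screen would cost you monolayers for little gain. That demand makes sense for crude ethanolic plant extracts. Their harmful hydrophobic constituents may precipitate in medium at high doses, so the top dose can look harmless while one several times lower damages membranes.

Your stock contains only tyrosol, which dissolves in water at concentrations far above 100 µM. There is no accompanying hydrophobic material to come out of solution. Lowering the dose therefore lowers the exposure, and the usual inference from the highest concentration is reasonable. Proceed as follows.

1. Express your existing LDH readings as percentage release, using 100 × (treated − vehicle) / (lysis − vehicle). Check that the lysed wells read well above vehicle and within the linear range of the assay. A limit of 10% is a reasonable convention.

2. Make sure that the vehicle wells themselves had intact monolayers and little leakage. Treat MTT as supporting evidence, since it can stay high shortly after membrane injury.

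3. If you have not used this kit with tyrosol before, compare cell lysate with and without 100 µM tyrosol. Matching signals show that the compound does not suppress the readout.

4. Once those routine checks pass, accept 25, 50 and 100 µM for two hours. You do not need an extended dilution series or a centrifugation test.

5. Run the uptake experiment with ethanol at 0.2% throughout, including the vehicle wells. Use the same medium and cells of the same maturity as in your tolerance test.

6. Collect a little medium at the end and measure LDH as ordinary quality control, because leaky cells distort uptake measurements.

Your result covers two hours, so test again if you later move to overnight incubations. For the experiment you describe, go ahead with all three concentrations.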